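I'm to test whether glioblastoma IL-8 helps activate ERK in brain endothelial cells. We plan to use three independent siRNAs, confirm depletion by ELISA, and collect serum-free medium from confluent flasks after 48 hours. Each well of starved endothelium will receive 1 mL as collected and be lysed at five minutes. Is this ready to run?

Off-target silencing is the usual objection, but three independent siRNAs are unlikely to share an artefact. I'm less comfortable that everything rests on one strong stimulus. A response at its ceiling can lose most of its input without moving. Bees trained on an odour blend can stick out their tongues equally often to each ingredient until the odours are weakened, probably because a strong smell triggers even a poor memory.

My strong smell is the neat medium. Leftover IL-8 and other secreted factors will probably keep ERK near maximum, so a good knockdown could show nothing, and I'd dismiss a real contributor.

The medium needs titrating first. I'll try control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further if necessary, and choose a dilution just below the plateau. Then I'll compare control and knockdown media at that same dilution. My starting guess is 1:20, or 50 µL plus 950 µL of serum-free medium per well.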